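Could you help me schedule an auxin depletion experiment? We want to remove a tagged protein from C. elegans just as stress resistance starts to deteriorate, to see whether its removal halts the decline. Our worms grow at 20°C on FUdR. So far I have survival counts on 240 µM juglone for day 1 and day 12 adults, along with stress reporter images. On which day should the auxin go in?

Most people would take day 1 as full strength and start auxin right afterward. However, juglone resistance can keep improving until about day 3, and day 1 adults may even die before day 12 adults. You could disrupt the rise and misread that as an effect on decline. Reporters cannot settle the timing, since stronger induction does not guarantee better survival.

First, map the tagged strain without auxin on days 1, 2, 3, 5, 8 and 12, timed from the final molt. Bring all cohorts to the same fresh plates together and score hourly, with at least three biological replicates of twenty per age. This pilot matters most, because labs disagree on whether resistance initially rises. Repeat the early ages without FUdR.

Second, map heat and paraquat resistance separately. Their timing may differ, and tolerance of 42°C in liquid can grow until around day 6. Such gains may be real defenses, while an uptake explanation for juglone has not been tested.

Finally, add auxin at the reproducible peak for your chosen stress, and compare the subsequent fall with age-matched controls.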